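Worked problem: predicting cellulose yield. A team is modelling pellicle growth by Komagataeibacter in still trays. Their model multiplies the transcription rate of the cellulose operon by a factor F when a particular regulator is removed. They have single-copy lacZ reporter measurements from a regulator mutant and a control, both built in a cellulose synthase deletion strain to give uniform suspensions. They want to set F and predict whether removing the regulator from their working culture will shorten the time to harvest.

The measured cells cannot make cellulose, whereas the modelled cells must. The available ratio therefore combines the regulator's effect with any interaction between the two deletions. Such an interaction can make a factor near one look like two, and the model would then predict faster growth from transcription that never occurs.

Determine F with reporter strains that retain the whole cellulose pathway, grown in still trays at the production temperature and in the production medium. Run the deletion pair alongside. Homogenise pellicle with liquid, and check biomass by total protein, since fibres disturb optical density. Calculate activity as 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600).

Set F to the intact mutant's activity divided by the intact control's, note the absolute difference, and carry the confidence limits through the harvest prediction. If F is near one, model no substantial transcriptional gain.

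This distortion has little documentation and may be absent in Komagataeibacter. The interaction term of a two-way ANOVA on log activity tests for it. Only close agreement, narrowly bounded, justifies taking parameters from the deletion strains.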